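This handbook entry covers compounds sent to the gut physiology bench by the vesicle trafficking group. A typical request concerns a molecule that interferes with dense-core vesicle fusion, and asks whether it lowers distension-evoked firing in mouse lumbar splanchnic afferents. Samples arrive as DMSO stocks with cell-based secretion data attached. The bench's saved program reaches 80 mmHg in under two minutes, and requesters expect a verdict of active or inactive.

Running the saved program could wrongly label a working inhibitor inactive, because its response has no detectable substance P component.

1. Record two 0-40 mmHg ramps at 1 mL/h, since mild references should limit early release.
2. Apply treatment, then distend once to 120 mmHg over about 10 minutes. This exposes the peptide-dependent third of the response.
3. Divide firing above rest by the second reference's peak increase, so preparations are comparable.
4. Compare separate compound, vehicle and 10 µM aprepitant groups. Validation is limited, so trust negatives only if aprepitant reduces firing.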